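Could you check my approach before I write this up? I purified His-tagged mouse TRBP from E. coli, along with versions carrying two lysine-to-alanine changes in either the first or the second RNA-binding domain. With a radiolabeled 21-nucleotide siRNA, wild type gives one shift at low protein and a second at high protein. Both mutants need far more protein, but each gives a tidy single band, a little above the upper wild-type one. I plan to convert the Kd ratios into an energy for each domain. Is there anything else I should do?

Your mutants run above the upper wild-type complex even though their polypeptides have essentially the same mass. That suggests their single bands hold several proteins. Disabling one TRBP domain can weaken binding while enlarging the complex, possibly because domains without RNA associate, although that explanation is unproven. Your ratios may therefore compare multimers with a monomer.

1. Confirm the band order side by side. Titrate every variant from subnanomolar to micromolar against trace siRNA, with low and high wild-type lanes as markers.

2. Put most of your effort into sizing, because removing lysines changes charge and mobility alone cannot settle this. Run each complex on gel filtration at three or more protein concentrations bracketing its binding transition, and locate TRBP by immunoblotting fractions. A constant elution position points to a defined complex. Progressively earlier elution points to multimerization.

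3. Run siRNA alone, since it elutes like a protein well above its true mass. Run each protein alone to learn whether it assembles without RNA. Treat subunit counts as approximate, and use light scattering if they are unclear.

4. Challenge preformed complexes with increasing unlabeled siRNA. If a band converts to a faster complex, extra protein is probably redistributing. If it goes straight to free probe, you could have either a 1:1 complex or a stable oligomer.

5. Apply ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] only to complexes of equal stoichiometry. For the rest, publish apparent Kd values beside the sizes. Do not present them as upper or lower limits, because multimers could either help binding through avidity or hinder it by tying up protein. Cross-check the domain contributions with isolated domains or deletions shown to be monomeric.

Judge each mutant on its own data. This behavior is known from tagged, bacterially expressed protein in vitro, so your preparation and buffer may affect how much of it you see.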